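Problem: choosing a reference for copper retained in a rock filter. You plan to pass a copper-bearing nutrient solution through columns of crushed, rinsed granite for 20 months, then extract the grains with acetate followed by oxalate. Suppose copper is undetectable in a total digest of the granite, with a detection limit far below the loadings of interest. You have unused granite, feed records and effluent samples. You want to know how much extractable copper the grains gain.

Subtracting the unused rock's yield goes wrong when the rock itself supplies a sizeable extractable pool that shrinks during leaching. That happens with elements native to crushed silicates and can produce negative amounts. Here the total digest finds no copper, so the granite has no meaningful copper pool to lose. Its contribution stays negligible, and ordinary subtraction is valid.

1. Mix the grains from each column and weigh out triplicate 1 g portions. Do the same for unused granite, and carry reagent blanks through every step to catch copper from chemicals and labware.
2. Extract each portion. One workable procedure begins with shaking in 40 mL of 0.2 M ammonium acetate at pH 4.5 for 60 minutes at room temperature.
3. Centrifuge at 4700 rpm for 20 minutes and filter the liquid at 0.45 µm, keeping the pellet.
4. Shake the pellet in 40 mL of 0.2 M ammonium oxalate at pH 3.0 for 2 hours at room temperature. Centrifuge and filter as before.
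5. Measure copper against standards prepared in the matching reagent. Calculate each yield in mg per gram as the blank-corrected concentration in mg per litre, multiplied by 0.040 L and divided by the dry rock mass in grams.
6. Subtract the unused granite's yield, which should be indistinguishable from zero, from the column yield for each reagent. Add the two differences and multiply by the mass of rock in the column.
7. Compare that total with copper supplied minus copper recovered in the effluent. The extracts can fall short of this figure, since they need not recover all retained copper.

The extractions alone do not identify which minerals hold the metal, but this does not affect the quantity you asked for. No extra leached controls are needed to establish the baseline. Subtract as usual, and report the gains as acetate-extractable and oxalate-extractable copper retained from the feed.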